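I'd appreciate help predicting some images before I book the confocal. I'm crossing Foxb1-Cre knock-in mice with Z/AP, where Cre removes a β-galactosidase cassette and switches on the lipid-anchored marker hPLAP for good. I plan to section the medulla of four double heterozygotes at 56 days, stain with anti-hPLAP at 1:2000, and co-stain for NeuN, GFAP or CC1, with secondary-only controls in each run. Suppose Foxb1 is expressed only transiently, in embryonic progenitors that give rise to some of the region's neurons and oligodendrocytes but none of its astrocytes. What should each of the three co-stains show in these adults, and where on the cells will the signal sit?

You should see hPLAP on a subset of NeuN-positive neurons and a subset of CC1-positive oligodendrocytes, but not on GFAP-positive astrocytes. The signal will lie mainly on cell surfaces and processes.

Cre excision is permanent and inherited, so descendants remain labelled at 56 days even though Foxb1 switched off long before. Neurons and oligodendrocytes from other progenitors stay negative, as will any lineage cells that escaped recombination.

Could unrecombined cells look positive too? That would require appreciable read-through of the β-galactosidase cassette and its polyadenylation stops, which is what Z/AP is built to prevent. Endogenous phosphatase activity does not generate signal in immunofluorescence, and your secondary-only sections cover secondary background. General leak or primary antibody sticking would also be expected to affect astrocytes and neighbouring cells broadly, so it is an unlikely source of selective, crisp membrane labelling.

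Because hPLAP is GPI-anchored to the outer leaflet, labelled neurons should show a rim around the NeuN-positive nucleus and soma, continuing into dendrites and axons. Oligodendrocytes should show an outline around the CC1-positive cell body, with signal extending along processes and probably myelin. Expect plenty of stained neuropil and fibre tracts, and little pixel-for-pixel overlap with either marker. GFAP-positive processes will weave through that labelled meshwork, so use thin optical sections and z-stacks, and score a cell as positive when the rim follows its own body.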